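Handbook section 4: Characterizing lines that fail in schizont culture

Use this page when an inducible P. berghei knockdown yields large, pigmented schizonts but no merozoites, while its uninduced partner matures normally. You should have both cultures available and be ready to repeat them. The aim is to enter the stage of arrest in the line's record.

Most people first count Hoechst spots as nuclei. This can hide a failed final division, because separated chromosome sets may still share an envelope in unsegmented cells.

1. Count Giemsa nuclei every two hours until after controls mature, noting merozoites separately. This exposes simple delay.
2. Stain a matched late aliquot with Hoechst 33342 for ten minutes at 37°C. Record "foci", since these measure segregation.
3. Compare schizont Hoechst histograms and means by cytometry to assess replication.
4. Bin both counts as 2–5, 6–10 and over 10, because exceeding ten generally requires the last division. Score 100 schizonts per stain and condition in three independent runs.
5. Verify that the stains agree in segmented controls, to catch scoring errors.
6. Compare each measure with controls. Many foci, few nuclei and normal DNA suggest failed final division. Two low counts implicate replication if DNA is low, and otherwise segregation. Entirely normal values implicate segmentation.
7. Report both counts and image envelopes before concluding, since validation is limited and Giemsa can merge crowded nuclei.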